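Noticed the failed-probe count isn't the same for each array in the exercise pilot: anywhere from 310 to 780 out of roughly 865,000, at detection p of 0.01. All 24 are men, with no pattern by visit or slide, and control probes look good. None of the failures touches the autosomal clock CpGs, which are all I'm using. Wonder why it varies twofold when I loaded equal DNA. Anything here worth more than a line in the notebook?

No, a line in the notebook covers it. Those counts are 0.04% to 0.09% of probes, so even your worst array has over 99.9% detected, well clear of the commonly used limit of 1% failing.

The twofold spread looks large only because you are counting the extreme tail. Detection p compares each probe's signal with that array's background, and small differences in conversion recovery, amplification, hybridisation or staining move a few hundred dim probes across the threshold. Equal DNA input does not make those steps identical.

You could write: "All 24 arrays passed QC, with 310 to 780 failed probes each (under 0.1%, detection p threshold 0.01), normal controls, no pattern by visit or slide, and no clock CpGs affected." Then go ahead and calculate the clocks.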